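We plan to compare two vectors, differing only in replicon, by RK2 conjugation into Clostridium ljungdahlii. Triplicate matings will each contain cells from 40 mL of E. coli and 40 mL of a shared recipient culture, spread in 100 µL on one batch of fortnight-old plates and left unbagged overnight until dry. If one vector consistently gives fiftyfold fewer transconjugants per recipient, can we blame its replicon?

Whenever a count depends on cells meeting, I check the surroundings before blaming the DNA. Lingering liquid probably loosens contact, and in this species wet matings yield less. A vector tested on fresher agar or in more medium could thus look unfairly poor.

That requires water to remain, however, and your small volumes will dry down on equally aged plates. Those are the conditions in which this mating works well, and both vectors get them.

So yes, run it as planned and attribute a consistent gap of that size to the replicon. Report both frequencies with their spread, and continue with the better vector.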